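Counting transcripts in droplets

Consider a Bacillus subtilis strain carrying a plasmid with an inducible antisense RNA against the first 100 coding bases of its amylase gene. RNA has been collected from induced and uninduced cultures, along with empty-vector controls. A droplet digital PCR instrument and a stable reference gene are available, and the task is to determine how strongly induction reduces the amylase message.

The answer depends on which stretch of message is counted. RNA can be lost at the paired site while the remainder persists, so even precise downstream counts can miss strong silencing. An assay wholly within the targeted region also misleads, because it counts the antisense and its plasmid.

Use an amplicon that crosses the boundary. Counting from the start codon, place the forward primer at +10 to +30 and the reverse at +160 to +200. This requires continuous RNA across most of the paired site, and the antisense lacks the reverse primer's site.

Make random-primed cDNA from DNase-treated RNA. Divide target copies by reference copies, then divide the induced ratio by the uninduced ratio to obtain the fraction remaining. Pure plasmid should give no meaningful signal, and inducer should leave empty-vector values unchanged.

Evidence for local loss is limited and mixed, and some bacteria may destroy the whole message. Check by reporting a second amplicon, at +250 to +370, separately. A fall confined to the boundary assay indicates a local effect.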